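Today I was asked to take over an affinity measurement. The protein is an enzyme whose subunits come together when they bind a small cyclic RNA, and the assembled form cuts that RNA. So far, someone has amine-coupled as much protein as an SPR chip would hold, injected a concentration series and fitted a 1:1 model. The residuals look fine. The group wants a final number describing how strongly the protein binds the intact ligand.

The detail that matters is that assembly turns on catalysis, and this chip puts subunits close enough to assemble. Weakly bound fragments would leave, and the software would call that dissociation. With fast product release, KD,app ≈ (koff + f × kcat)/kon, where f is the fraction of bound ligand in active oligomers. When koff is small, slow cutting can dominate. I could be underestimating affinity by tens of times, and I can't count on stacking to tighten it.

First, I'll get an analogue that cannot be cut, fully 2′-fluoro if the ribose 2′-OH is the nucleophile. I'll incubate it with enzyme and check it by HPLC.

Next comes the essential change, which is spreading the protein out. I'll make about six surfaces from twofold dilutions spanning 1 µM to 30 nM. For each, Rmax = immobilised RU × ligand mass/protein mass will tell me whether I can expect a usable signal.

Both ligands will go over every surface. Assuming nanomolar binding, I'll begin with single-cycle kinetics, threefold steps from 0.1 to 200 nM, 120 s injections and 600 s dissociation.

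I'll graph the 1:1 KD against immobilised RU. A native KD that falls with density beside a steady analogue KD indicates turnover. The native low-density plateau is my number, and the analogue should agree. If I lose signal first, I'll give an upper bound and offer the analogue as a surrogate whose chemistry may affect binding. If the analogue drifts too, I'll look into avidity or mass transport.

Finally, I'll cross-check by tethering through a single biotin on the stacking face opposite the pocket, which should obstruct assembly.

Any mutant comparisons will use the analogue, since seemingly monomeric interface mutants can still assemble transiently. Values for cleavable intermediates will be labelled apparent.

This reasoning rests on indirect evidence from one protein, so my controls must decide. Dilution also won't stop cleavage if the enzyme proves active as a monomer or permanent dimer.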